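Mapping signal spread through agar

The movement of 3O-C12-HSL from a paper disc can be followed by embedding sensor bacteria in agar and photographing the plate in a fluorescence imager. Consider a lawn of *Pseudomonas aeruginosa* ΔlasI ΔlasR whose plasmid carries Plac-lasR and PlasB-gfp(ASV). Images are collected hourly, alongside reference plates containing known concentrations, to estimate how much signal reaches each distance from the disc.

Such a lawn may stay dark because Plac-lasR can fail to furnish detectable receptor activity. Outcomes vary among laboratories, so use a ΔlasI host retaining chromosomal lasR unless the double mutant outshines its solvent control after about six hours with 1 µM signal.

Photograph for at least six hours. GFP(ASV) may have a half-life of similar length, so brightness lags behind exposure and long outlasts it. Because 1 µM need not saturate, space reference concentrations logarithmically from about 1 nM to at least 10 µM, confirm a plateau, and add plates around the midpoint.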